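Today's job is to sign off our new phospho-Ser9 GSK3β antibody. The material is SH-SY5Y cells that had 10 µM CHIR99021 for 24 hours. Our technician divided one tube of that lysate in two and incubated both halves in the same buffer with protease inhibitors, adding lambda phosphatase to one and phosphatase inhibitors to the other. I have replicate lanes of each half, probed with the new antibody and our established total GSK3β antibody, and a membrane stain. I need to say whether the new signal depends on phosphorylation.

Cells exposed to CHIR99021 can end up with less GSK3β protein as well as less kinase activity, and this line, dose and duration are conditions where that happens. Against a vehicle culture, I could not insist on equal total bands. I would also distrust a raised phospho-Ser9/total ratio, since loss of total protein can produce one without any additional phosphoprotein.

But what am I comparing? Both halves came out of one tube. Whatever the drug did to abundance was done before the split and is shared by every lane. Total GSK3β ought to match, and I can normalize to it in the ordinary way.

1. I'll choose scans within the linear range, subtract background, and confirm that the new antibody's band lines up with GSK3β at about 46 kDa.

2. I'll compare total GSK3β between the halves, using the scatter among replicate lanes as my tolerance. A weaker band in the phosphatase half cannot be blamed on CHIR99021. I would check the stain for a loading or transfer fault, consider proteolysis during the incubation, and have the test repeated.

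3. Once the totals agree, I'll work out R = new antibody signal/total GSK3β signal for each lane.

4. I'll calculate the fraction of signal remaining as mean R with phosphatase divided by mean R without it. These are technical replicates, so their spread describes only the precision of the blot.

5. If a clear band drops close to background while total GSK3β holds steady, I'll record that binding depends on phosphorylation. If much of it survives, I'll probe for another phosphoprotein with a trusted antibody to see whether the phosphatase worked before faulting the new reagent.

My sign-off will cover phosphate dependence only. Lambda phosphatase strips many sites, so this test alone cannot prove that the antibody recognizes Ser9 specifically. For the question I was given, the usual ratio is enough.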